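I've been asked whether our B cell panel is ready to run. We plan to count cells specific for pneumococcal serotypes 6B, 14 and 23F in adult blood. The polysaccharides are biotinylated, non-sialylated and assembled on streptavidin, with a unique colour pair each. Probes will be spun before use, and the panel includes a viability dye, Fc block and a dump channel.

Aggregates are the obvious worry, but the spin takes care of those. I'm more interested in our trusting one kind of label to define a population, since selectivity in one setting can fail in another. A worm promoter used to confine gene silencing to neurons can also switch on in the ageing gut.

The equivalent with capsule probes is that group B Streptococcus multimers pick up extra B cells, probably because Siglec receptors grip their sialic acid. That requires sialic acid on the probe. Ours have none, and such pneumococcal probes work without Siglec blocking.

So the panel is ready. I'll stain at about 5 µg/mL for 30 minutes on ice, wash, and count each serotype by its assigned pair as usual.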